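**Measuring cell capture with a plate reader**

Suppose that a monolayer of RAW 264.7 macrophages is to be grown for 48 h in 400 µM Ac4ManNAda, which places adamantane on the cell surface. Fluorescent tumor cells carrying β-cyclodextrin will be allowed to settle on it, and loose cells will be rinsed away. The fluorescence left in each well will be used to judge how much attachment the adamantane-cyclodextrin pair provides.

A quick subtraction of unlabeled wells from labeled wells would assign a change in the macrophages to the binding pair. This labeling activates RAW 264.7 cells without cyclodextrin, taking CD86, F-actin and migration to about the levels produced by LPS. The difficulty is the same whichever instrument counts the captured cells.

Use identically labeled monolayers throughout, and prepare three kinds of target. Leave one unmodified, tag the second with 50 µM DSPE-PEG2000-β-CD for 2 h, and tag the third before pre-blocking it with excess amantadine. Add targets at 1:1 for 4 h, rinse equally, and express retained fluorescence as a fraction of input.

To examine the activation, stain for CD11b and CD86 after 48 h with solvent, the label, 400 µM amantadine, 2 mM ManNAc or 400 µM Ac4ManNAc. The last checks for stress from an acetylated sugar. Activation follows adamantane rather than plain ManNAc, by a mechanism still unknown.

Take the unmodified targets as the baseline. Since blocking is incomplete, report the blockable signal above that baseline as a conservative measure of recognition.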